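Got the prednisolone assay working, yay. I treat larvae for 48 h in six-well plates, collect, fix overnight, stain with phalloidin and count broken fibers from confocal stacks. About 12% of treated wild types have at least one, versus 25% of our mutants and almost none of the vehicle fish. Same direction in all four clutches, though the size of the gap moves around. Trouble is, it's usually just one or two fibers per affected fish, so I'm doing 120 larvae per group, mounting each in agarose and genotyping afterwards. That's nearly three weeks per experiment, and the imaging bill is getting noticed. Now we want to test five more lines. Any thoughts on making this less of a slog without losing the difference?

I'd try an hour at 39 °C just before fixing. Larvae mostly sit still, so steroid-weakened fibers probably see too little strain to tear. Heat makes them swim and should reveal more breaks, so you need fewer fish.

Pilot your current mutant and wild type, with and without prednisolone and heat, at about 24 per group. Keep them awake, measure the medium's temperature and check that genotypes swim similarly, then record deaths, anesthetize and fix promptly. These are dexamethasone conditions, so tune for mild damage in treated wild types and nearly intact vehicle controls, shortening if larvae die. Confirm in two more clutches, since a challenge could also erase the difference. Heat also stresses proteins, so report susceptibility under heat challenge.

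If heat disappoints, try one and four hours in 1% methylcellulose in embryo medium. If they barely swim, try 0.6% or repeated tapping. Brief electrical stimulation is more uniform if you can borrow a rig.

Then trim the handling:

- Try birefringence on anesthetized larvae between crossed polarizers. It's fast and cheap but can miss single fibers, so check it against phalloidin in the pilot.
- Score phalloidin blind on a widefield scope, with larvae lined up in agarose grooves, and save the confocal for doubtful cases.
- Count breaks per fish across a fixed set of somites, and include clutch in the analysis.
- Genotype before imaging so you skip unwanted heterozygotes.

If no challenge helps, keep your numbers and rely on the faster imaging, because 120 per group is already borderline for 12% versus 25%. Either way, run your current mutant alongside the new lines as a positive control.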